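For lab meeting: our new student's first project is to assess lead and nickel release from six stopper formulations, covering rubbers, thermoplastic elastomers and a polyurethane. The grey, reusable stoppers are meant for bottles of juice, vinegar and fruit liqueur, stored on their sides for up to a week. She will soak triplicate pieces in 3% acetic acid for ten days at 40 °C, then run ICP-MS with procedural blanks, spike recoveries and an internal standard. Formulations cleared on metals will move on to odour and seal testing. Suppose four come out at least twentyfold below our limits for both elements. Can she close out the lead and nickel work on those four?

Closing the work requires the soak to be at least as demanding as each intended use. Ten days at 40 °C covers a week at room temperature, and immersion covers contact in a bottle on its side. Blanks, spikes and an internal standard make an analytical false negative unlikely. Reuse extends total contact, but release usually declines as accessible metal is depleted.

The remaining question is whether acetic acid represents all three liquids. It is a good extractant for metal salts, oxides and impurities in mineral fillers, so it suits juice and vinegar. Liqueur also contains ethanol, which can swell elastomers, particularly polyurethanes, and dissolve additives that barely enter water.

That difference matters because these metals need not be present as inorganic contaminants. Nickel dibutyldithiocarbamate is an established protective additive in some rubbers, other organic nickel complexes serve as polymer light stabilisers, and lead carboxylates have been used as polyurethane catalysts. Acid may strip lead from accessible carboxylates, but a hydrophobic complex inside an unswollen polymer could stay put throughout the soak and then migrate into liqueur. Whether these formulations contain such additives is unknown, and their grey colour does not exclude them.

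The twentyfold margin would absorb modest differences in temperature or contact area. It cannot safely absorb a change of solvent, because the low reading might simply reflect poor water solubility, and the solubility of hydrophobic compounds can rise steeply with ethanol content. All four may well pass, but the acid result cannot distinguish a clean stopper from one holding an alcohol-extractable metal compound.

The four can be cleared on lead and nickel for juice and vinegar, but release into liqueur remains a credible, untested risk. Before closing the work, she should repeat the soak on those four in acidified ethanol at or above the strongest liqueur's alcohol content, measuring total lead and nickel after evaporating and digesting the extracts.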